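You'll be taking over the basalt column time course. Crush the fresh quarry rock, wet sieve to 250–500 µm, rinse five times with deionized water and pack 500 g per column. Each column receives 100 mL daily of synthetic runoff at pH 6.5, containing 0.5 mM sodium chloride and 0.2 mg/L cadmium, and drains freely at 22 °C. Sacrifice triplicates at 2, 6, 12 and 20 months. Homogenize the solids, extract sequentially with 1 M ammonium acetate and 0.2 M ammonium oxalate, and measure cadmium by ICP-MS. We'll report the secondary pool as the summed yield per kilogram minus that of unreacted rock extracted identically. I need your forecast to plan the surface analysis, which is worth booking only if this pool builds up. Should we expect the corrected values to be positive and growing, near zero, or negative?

The subtraction is what I need to examine first. Freshly crushed basalt is not an inert blank, because oxalate attacks magnetite and reactive fresh surfaces, and months of leaching can remove some of that material. A weathered sample can then yield less than unreacted rock, which could give negative values for an element supplied by the rock itself, such as iron.

Cadmium, however, comes from the feed. Each column receives 0.02 mg daily, or 0.04 mg per kilogram of rock. That totals about 2.4 mg/kg at two months, 7.3 at six, 15 at twelve and 24 at twenty. A typical basalt contains only around 0.1 to 0.2 mg/kg in total, and only part of that is extractable. Even losing all of it would be offset by retaining less than a tenth of the first two months' input, or about 1% of the final input. The blank is too small to make a negative result likely.

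Could the cadmium simply pass through? At 0.5 mM, chloride complexes very little of it and sodium competes weakly. A pH of 6.5 permits sorption, and basalt dissolution should tend to raise the pH and strengthen it. Released calcium and magnesium will compete, and free drainage may allow some channeling, but neither is likely to prevent uptake across 500 g of grains wetted daily. Coarse, rinsed grains do have limited surface area, so uptake could slow as sites fill, although weathering should add iron oxide surfaces. That gives me reason to allow for a flattening curve, without expecting values near zero.

Would the extractions miss what is retained? Ammonium acetate recovers exchangeable and weakly bound cadmium, and oxalate releases that associated with poorly crystalline oxides, so together they cover the likely hosts. Homogenizing also averages out any concentration near the inlet.

I expect positive and growing corrected values, of the order of 1 mg/kg at two months and several to perhaps 20 mg/kg by twenty. I am highly confident of the sign and reasonably confident of the growth, though less sure of its size. Plan on booking the surface analysis.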